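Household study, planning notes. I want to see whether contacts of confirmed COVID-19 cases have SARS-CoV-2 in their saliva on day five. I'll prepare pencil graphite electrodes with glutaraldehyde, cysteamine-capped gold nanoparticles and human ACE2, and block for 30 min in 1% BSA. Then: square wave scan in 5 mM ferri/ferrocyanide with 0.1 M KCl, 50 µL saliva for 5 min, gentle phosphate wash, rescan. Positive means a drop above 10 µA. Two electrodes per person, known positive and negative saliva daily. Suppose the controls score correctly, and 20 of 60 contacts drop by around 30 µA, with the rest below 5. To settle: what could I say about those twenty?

The current falls when material on the electrode obstructs ferri/ferrocyanide, so specificity depends on what the ACE2 surface retains after washing. Mucins, other salivary proteins or unrelated viruses could stick and suppress the signal. To explain these results, however, fouling would have to add at least 25 µA in a third of people while barely affecting the rest. BSA blocking, brief exposure and washing all limit it, and variable fouling would more likely give a continuous spread. The correct negative controls and forty contacts below 5 µA argue that it is small.

A more specific concern is the seasonal coronavirus NL63, which also binds ACE2 and would not be excluded by blocking. It could account for an occasional positive or a household cluster. Yet it usually infects at most a few percent of people at once, roughly zero to two in a group of sixty. Explaining twenty would require a coincident outbreak across households selected for COVID-19 exposure, whereas one in three is an ordinary household attack rate for SARS-CoV-2.

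Those twenty can therefore be reported as sensor-positive and very likely to have had SARS-CoV-2 in their saliva on day five: 33% of contacts, with signals about three times the threshold. Strictly, the sensor detects ACE2-binding material, most plausibly viral spike, so the result does not establish infectiousness or prove that the household case was the source. RT-PCR on retained saliva would confirm any individual diagnosis, but is unlikely to change the overall reading.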